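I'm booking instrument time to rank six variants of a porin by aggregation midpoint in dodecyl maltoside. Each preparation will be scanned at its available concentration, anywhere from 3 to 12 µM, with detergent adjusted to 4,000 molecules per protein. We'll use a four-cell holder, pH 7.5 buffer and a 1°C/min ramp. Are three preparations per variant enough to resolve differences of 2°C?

That depends first on your letting overall concentration float while fixing a proportion. Two ingredients that push a measurement in opposite directions need not push equally hard. If their levels also track the groups being compared, you get a bias that replication cannot average away.

Your best-yielding variants could be scanned with four times the protein and detergent of your poorest. For a β-barrel in the detergent LDAO, such an increase raises the midpoint, apparently because the detergent's protection outweighs the harm from extra protein. I can only suspect the same in maltoside, but if it holds, your ranking would partly be a ranking of yield.

Don't count on the matched ratio to make the scans comparable. Spend the first booking on two series with one variant: 3 to 15 µM protein at a constant 24 mM detergent, and 1.5 to 12 µM at 4,000:1, meaning 6 to 48 mM detergent. They may trend in opposite directions, so neither substitutes for the other. Check folding and oligomeric state, and blank each detergent level separately. Choose a low concentration that every variant can reach, with good folding and a complete transition, then fix protein, detergent and ramp. Scan independent preparations there, and use their standard deviation to calculate how many you need to resolve 2°C.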